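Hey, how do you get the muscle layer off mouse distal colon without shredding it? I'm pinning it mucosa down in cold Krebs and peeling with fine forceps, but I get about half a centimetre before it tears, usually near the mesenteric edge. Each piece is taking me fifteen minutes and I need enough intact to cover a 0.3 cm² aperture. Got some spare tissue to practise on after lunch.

Open the colon exactly along the mesenteric border and trim that edge off, since vessels entering there tether the layers together. Pin it evenly taut, score lightly across the muscle at one end, and lift a flap across the full width. Peel it back low, almost parallel to the dish, regripping every few millimetres and snipping tethers instead of pulling.

A round 0.3 cm² aperture is only about 6 mm across, so strip just a centimetre or so. Aim for five minutes a piece, refreshing the cold, gassed Krebs between pieces.

After lunch, also try one mucosa up, holding an end with one glass slide and easing the mucosa off with another. If both ways tear, mount it unstripped, which is common for mouse colon, and keep that consistent across groups.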